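Why might a worm full of antigen refuse to stain? Antibodies enter nematode larvae only after the outer cuticle has been partly digested, and strains differ, nobody knows why, in how long that takes. Give them all the same time and some can stay sealed and blank. Silence tells you about a target only if your reagent got to it. Keep that in mind as we turn to your proposal.

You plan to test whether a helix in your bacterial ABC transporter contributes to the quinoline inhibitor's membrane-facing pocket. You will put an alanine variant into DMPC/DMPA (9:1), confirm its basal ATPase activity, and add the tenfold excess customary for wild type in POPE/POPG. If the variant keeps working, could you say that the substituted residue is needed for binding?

You are carrying a treatment from one enclosure to another. Your borrowed dose is the fixed digestion time, and your bilayer is the cuticle. An intact pocket could look broken, and you would credit the residue with an effect of the lipid.

You couldn't say it yet. Even wild type can need about a 300-fold excess in DMPC/DMPA, thirty times the dose in POPE/POPG, perhaps because the drug penetrates less well. You can't digest this barrier away, so exchange it. Put both proteins into POPE/POPG (4:1) as well as your present mixture, and titrate from equimolar to at least 300-fold. Implicate the residue only if the variant responds less in lipids where wild type is readily inhibited.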